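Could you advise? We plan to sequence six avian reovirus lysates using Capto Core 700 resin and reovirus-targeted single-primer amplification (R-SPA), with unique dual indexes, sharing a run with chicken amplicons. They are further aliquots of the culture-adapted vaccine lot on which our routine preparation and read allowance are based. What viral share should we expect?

You might fear reads straying in from the amplicons, but unique dual indexes let you filter out nearly all of those.

A yield forecast resting on a vaccine strain does make me pause. Such forecasts mislead when the new samples differ from the old in the quantity being assumed. Field isolates, for instance, typically give only 1–5% viral reads after resin and R-SPA, whereas an adapted strain can give over half, possibly owing to higher titer. Those isolates need host rRNA depletion before reverse transcription.

That error requires two different kinds of material, however, and you have one. Your aliquots come from the very lot behind your allowance. Expect the share you normally get from it, within ordinary variation between preparations. Run the resin, extract the unbound fraction, make cDNA, amplify and pool as usual, without adding depletion.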